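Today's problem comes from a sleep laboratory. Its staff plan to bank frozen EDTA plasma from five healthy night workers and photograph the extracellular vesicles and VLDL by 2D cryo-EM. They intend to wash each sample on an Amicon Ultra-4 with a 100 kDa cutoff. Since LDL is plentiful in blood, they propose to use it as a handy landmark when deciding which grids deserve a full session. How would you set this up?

A hasty screener would throw away usable grids. Human plasma washed this way looks highly granular, with VLDL discernible, vesicles few and LDL indistinct. That description rests on a limited amount of looking at images, but it is reason enough to drop the landmark. Retained plasma proteins probably obscure the LDL, since everything in the ice is superimposed.

What helps most is changing the preparation, because size exclusion chromatography clears that background. Spin the blood twice at 2500 × g for 15 minutes at 20°C, and filter the plasma at 800 nm. Load 0.5 mL onto a 35 nm qEVoriginal Gen 2 column in DPBS. Let 2.9 mL pass, then collect four fractions of 0.4 mL. Vesicles and VLDL come out together. The column is meant to remove LDL, so you cannot count it there either.

Tell the sleep laboratory, then, to fail no filter-washed grid merely for grain and missing landmarks, and to spend its sessions on the second column fraction from each worker.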